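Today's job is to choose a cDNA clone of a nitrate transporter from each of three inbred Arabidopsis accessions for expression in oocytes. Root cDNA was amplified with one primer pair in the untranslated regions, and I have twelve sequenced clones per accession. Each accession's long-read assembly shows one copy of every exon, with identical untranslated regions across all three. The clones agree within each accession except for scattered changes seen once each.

Can I trust the majority here? It can mislead when duplicated first exons give transcripts different 5′ untranslated regions, so that the forward primer favours one. With unknown locus structures, I would use two forward primers from the start. But these accessions have their own assemblies, showing single exon copies and conserved untranslated regions, so there is no competing copy to favour. One pair is enough, and the scattered changes are most likely copying errors. I'll take each majority sequence, check it against its assembly, and pick a clone that matches exactly.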